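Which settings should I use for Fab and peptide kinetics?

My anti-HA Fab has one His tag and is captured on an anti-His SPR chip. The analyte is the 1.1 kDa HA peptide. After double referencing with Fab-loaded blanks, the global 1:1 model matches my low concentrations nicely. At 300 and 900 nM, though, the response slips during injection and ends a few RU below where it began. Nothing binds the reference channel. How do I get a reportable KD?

You are probably losing Fab when the peptide binds. More blanks won't help, because they only show how Fab leaves without antigen. Your Fab weighs about 45 times as much as the peptide, so a 1% loss wipes out nearly half the maximum binding signal.

Drop the global fit, which insists on a return to zero, and split the job.

For association, crop each trace before it starts slipping and fit R = Req × (1 − exp(−kobs × t)). Plot kobs against molar concentration, and the slope is your ka.

For dissociation, count time from the end of injection and fit R = A × exp(−kd × t) + offset. Make sure your software allows that offset below zero. Divide kd by ka for KD.

Treat this as a workaround for an unconfirmed mechanism. You want a linear kobs plot with an intercept near kd, no upward trend in kd with concentration, and similar answers after moving the crop points or excluding 900 nM. Failing that, switch to biotin capture. Whichever you use, report the Fab format, capture method and discarded data.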